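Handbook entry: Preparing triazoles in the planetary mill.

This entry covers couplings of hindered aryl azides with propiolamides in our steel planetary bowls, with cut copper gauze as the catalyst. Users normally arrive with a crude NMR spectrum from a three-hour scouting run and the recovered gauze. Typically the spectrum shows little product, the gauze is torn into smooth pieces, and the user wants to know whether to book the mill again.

Torn but unetched gauze suggests that the copper was broken without being much activated. Such a run can greatly understate the attainable yield.

1. Confirm that the azide tolerates heat and impact and contains no sodium azide, because that salt forms explosives with copper or dichloromethane.
2. Combine alkyne, 1.5 equivalents of azide and eight times the alkyne's mass of acid-cleaned, dry gauze. Add dichloromethane at 0.23 µL per milligram of solids, gauze included, to assist grinding.
3. Include 1.0 equivalent of sodium ascorbate. This is the key addition, because it can multiply the yield even when the catalyst starts as metal.
4. Book at least 8 h, because bulky partners can keep reacting long after the third hour. Take NMR readings with an internal standard at 3, 6 and 8 h, and continue if conversion is growing.
5. Run the opposite bowl without ascorbate, balanced by mass. The supporting evidence is narrow and mill settings do not transfer directly, so the benefit and timing need confirming on this instrument.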